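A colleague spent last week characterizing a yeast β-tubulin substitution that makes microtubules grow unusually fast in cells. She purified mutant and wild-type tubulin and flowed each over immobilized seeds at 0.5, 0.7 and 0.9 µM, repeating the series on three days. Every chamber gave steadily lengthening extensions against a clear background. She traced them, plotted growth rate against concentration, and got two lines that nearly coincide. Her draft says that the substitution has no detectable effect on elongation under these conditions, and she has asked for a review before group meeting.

Her design is sound, and she should finish the ordinary comparison.

The concern with a mutant that grows fast in cells is that it may favor assembly enough to nucleate or aggregate in solution at the concentrations used for wild type. Seeds then stay bare or become lost among free microtubules. That situation calls for diluting the pure mutant well below the wild-type range and, if nothing works, blending it 1:1 with wild type. Here, however, the pure mutant gave steady extensions against a clear background at all three concentrations. The two proteins share a usable range, so a search at lower concentrations is unnecessary, and a blend would only make a direct measurement indirect.

She can complete the analysis as follows.

1. Calculate a mean growth rate for each protein at each concentration on each day, using the same tracing rules throughout.
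2. Fit each day's series to v = kC − b, where v is growth rate and C is tubulin concentration. The slope k reflects the apparent on-rate.
3. Compare the slopes, and compare the rates directly at 0.5, 0.7 and 0.9 µM. Base the uncertainty on the independent repeats, since microtubules in one chamber share any pipetting or temperature error.
4. Give the difference between the proteins with a confidence interval, so that readers can see how large an effect could have been missed.
5. Report b/k as the apparent critical concentration if it is wanted, noting that it is a long extrapolation and should not guide future loading.

If those comparisons bear out the plot, her sentence can stand. A mutant can grow faster in cells yet elongate like wild type when purified, because cells also contain regulatory proteins and control their supply of free tubulin. The cellular phenotype gives her no reason to distrust a clean measurement.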